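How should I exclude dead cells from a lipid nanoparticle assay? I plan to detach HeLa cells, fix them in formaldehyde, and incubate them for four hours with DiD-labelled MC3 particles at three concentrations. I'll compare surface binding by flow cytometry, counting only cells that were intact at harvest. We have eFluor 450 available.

Pairing a potentially harmful treatment with one viability stain can let injured cells pass as healthy. In living cultures, these particles can create low-forward-scatter cells that carry cargo, barely express and often evade eFluor 450, mimicking failed delivery.

For that to happen, the particles must injure living cells before viability is judged. Yours are fixed before they meet any particles, and you only need their condition at harvest, so the usual method applies.

Stain the freshly detached cells with eFluor 450 in protein-free PBS, wash, and fix. After the particle incubation, wash again, exclude debris and doublets, and measure DiD in the dye-negative cells.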